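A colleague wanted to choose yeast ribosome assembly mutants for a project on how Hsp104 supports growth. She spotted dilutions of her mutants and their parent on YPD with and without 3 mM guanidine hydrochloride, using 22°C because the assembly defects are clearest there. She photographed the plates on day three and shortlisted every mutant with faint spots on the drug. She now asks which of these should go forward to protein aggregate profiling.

The shortlist cannot yet support that choice. It assumes that healthy yeast tolerate 3 mM guanidine, as they do at 30°C. Near 22°C, the parent itself may barely grow, particularly in dilute spots, so faint growth need not reflect the mutation or Hsp104.

She should inspect the parent's row first. If it is weak, she should repeat the dilutions at 22°C across 0, 0.5, 1, 2 and 3 mM, with a parent plate at 30°C to check the medium. No suitable cold dose has been established, so she must find one at which the parent dependably forms separate colonies. Later photographs will reveal whether missing colonies were merely delayed. Curing a prion reporter, scored without drug alongside untreated cells, will show whether that dose still inhibits Hsp104.

For each strain, she should then divide growth with drug by growth without, and compare this with the parent's ratio at the same temperature. Mutants with reproducibly lower ratios are guanidine-sensitive. They merit profiling as Hsp104-dependent only if deleting HSP104 reproduces their defect on plain YPD.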